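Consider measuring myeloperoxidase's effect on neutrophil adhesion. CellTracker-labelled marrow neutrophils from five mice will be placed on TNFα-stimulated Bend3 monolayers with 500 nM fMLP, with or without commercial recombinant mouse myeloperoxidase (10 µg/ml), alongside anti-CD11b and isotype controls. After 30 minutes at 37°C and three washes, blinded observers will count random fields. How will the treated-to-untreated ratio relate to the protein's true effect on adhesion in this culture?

The two arms share the neutrophil preparation, label, activated endothelium, fMLP and washes, so proportional errors from these should largely cancel. Whatever accompanies myeloperoxidase in its vial does not cancel, and the antibody controls do not test for it. Protein load is negligible, however: 10 µg/ml is a hundredth of the protein in 0.1% albumin. A typical stock would also be diluted roughly ten- to a hundredfold, leaving an ordinary saline or Tris buffer with little influence.

Endotoxin is the most credible contaminant. At typical commercial limits of roughly 0.1 to 1 EU/µg, it would contribute at most about 0.1 to 1 ng/ml. That can prime resting cells, but here it would have to shift adhesion appreciably within 30 minutes, on top of strong fMLP stimulation and endothelium already activated by TNFα. There is little time for new adhesion molecules to be made, so any contribution should be small and would tend to raise adhesion.

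Detection could also differ between arms, because myeloperoxidase generates hypochlorous acid, which can bleach fluorophores. The dye is inside the cells, though, while the added enzyme's oxidant is mostly consumed by medium components and cell surfaces. Since the observers count cells, a neutrophil would have to become almost invisible to be missed, and modest dimming would leave the ratio intact.

The treated-to-untreated ratio, calculated within each mouse, should therefore be a fair estimate of the direction and approximate size of the added protein's effect on wash-resistant adhesion. It represents the effect of an extra 10 µg/ml above whatever the neutrophils release themselves, with anti-CD11b showing how much of the adhesion depends on Mac-1. Matching the vehicle in untreated wells is sensible, but buffer, contaminants and protein load are unlikely to account for a clear difference.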